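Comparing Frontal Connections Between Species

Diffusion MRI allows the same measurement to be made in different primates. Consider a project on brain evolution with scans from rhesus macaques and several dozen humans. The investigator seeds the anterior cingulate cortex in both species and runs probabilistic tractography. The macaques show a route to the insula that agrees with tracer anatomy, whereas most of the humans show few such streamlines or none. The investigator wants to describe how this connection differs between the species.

Concluding that humans have lost this connection could turn a tracking failure into an evolutionary claim. In human deep frontal white matter, large anterior–posterior bundles dominate the orientation distributions and divert streamlines that should cross laterally. Probabilistic sampling inherits this bias.

If the intervening distributions do point mainly front to back, reweight them. Align the human participants in both position and orientation, and sample amplitudes F along a few hundred shared directions. For each voxel v and direction d in the crossing white matter, calculate the standard deviation across people. In each native space, set F′(v,d) = F(v,d) / SD(v,d), which favors weak but consistent orientations. Leave out poorly aligned voxels at the gray–white boundary, and track again with unchanged settings.

Recovered streamlines should turn backward through the extreme capsule, as tracer anatomy predicts. Gains should concentrate in the insula and ventrolateral prefrontal cortex, since uniform gains suggest mere flattening. The method has limited evidence and no human ground truth, so present the species comparison both with and without it.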